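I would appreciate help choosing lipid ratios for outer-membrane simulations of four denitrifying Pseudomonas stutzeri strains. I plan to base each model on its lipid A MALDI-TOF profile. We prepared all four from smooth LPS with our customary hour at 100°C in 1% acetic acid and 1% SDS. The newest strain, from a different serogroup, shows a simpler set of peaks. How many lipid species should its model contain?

Verify that the newcomer's LPS actually cleaved before building its model. Conditions adequate for its relatives may free only an unrepresentative portion, though how often is unknown. Compare equal amounts before and after hydrolysis on a silver-stained gel. Should the ladder persist, increase acid and SDS together to 2%, then 4%, testing hourly. It could take the full 4% and four hours. Remeasure using the gentlest effective treatment, and choose your lipids once an independent preparation, hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours, gives a matching spectrum.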